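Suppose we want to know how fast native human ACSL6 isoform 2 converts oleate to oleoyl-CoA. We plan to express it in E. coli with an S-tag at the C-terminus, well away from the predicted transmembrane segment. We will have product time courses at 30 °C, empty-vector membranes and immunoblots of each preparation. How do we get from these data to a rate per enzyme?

Begin with what contributes to the initial slope of a time course:

v = b + E × k × f

Here b is the membrane background, E is the amount of ACSL6, k is the native rate per enzyme, and f is the factor by which the tag changes that rate at this oleate concentration.

1. Remove b by subtracting the rate of an equal amount of empty-vector membranes.

2. Divide by E, measured with the same anti-ACSL antibody for all constructs. This gives a = (v − b)/E = k × f.

3. Notice that f remains. Reporting a as native assumes that f is 1, and replication cannot test that assumption. For this enzyme in E. coli membranes, a C-terminal S-tag gives about a tenth of the activity obtained with an N-terminal hexahistidine tag at 5 μM oleate. It is unsettled whether the tag's location or its identity matters.

4. Choose the better starting construct. Place hexahistidine at the N-terminus of the full-length protein, with a stop codon immediately after the final native residue.

5. Obtain k directly. Results differ between labs, and the N-tagged form is not guaranteed to be native either. An untagged enzyme has f = 1 by definition, so f = a(tagged)/a(untagged). The untagged rate must clearly exceed background for this ratio to mean anything.

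6. Measure f for both tagged forms in three independent membrane preparations. Use one vector and separate cultures, since the S-tagged form suppresses a co-expressed N-tagged one. Keep Triton X-100 below 0.1 mM, as about 1 mM halves activity.

7. Do this at both 5 μM and saturating oleate. The loss could involve Km, Vmax or both, so multiplying by ten is no correction.

The ratio reveals whether a tag changes activity, but not how. Use a tagged construct if its f is 1 within experimental error at both concentrations, and otherwise report the untagged rate.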